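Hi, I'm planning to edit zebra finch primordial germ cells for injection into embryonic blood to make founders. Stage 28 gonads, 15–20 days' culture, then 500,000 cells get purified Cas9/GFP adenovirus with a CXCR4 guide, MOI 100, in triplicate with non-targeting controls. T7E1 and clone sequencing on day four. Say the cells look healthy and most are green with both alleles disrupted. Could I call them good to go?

A founder requires an edited cell to survive injection, leave the circulation, settle in a gonad and eventually make gametes. The starting material is a mixture of germ cells and gonadal somatic cells, and over 15–20 days the somatic cells can expand while some germ cells differentiate. GFP reports transduction in either population, so DAZL or VASA staining is needed to establish which cells are green. T7E1 and sequencing then establish that the locus is disrupted, but say nothing about where the cells can travel.

Adenoviral exposure could itself reduce migration. However, a replication-defective vector remains largely episomal and is diluted by division, and healthy cells on day four argue against severe toxicity. Some loss of efficiency is possible, but the vector is unlikely to abolish colonisation.

The decisive loss comes after injection. Circulating avian germ cells find the gonadal region by following SDF-1 (CXCL12), and CXCR4 is the receptor that senses it. Cells lacking both functional copies can look normal in a dish, where homing is unnecessary, yet in an embryo most will lodge elsewhere or die. Residual receptor is unlikely to rescue them after several days of turnover. The few that reach the gonads will be enriched for unedited cells, heterozygotes and function-preserving in-frame edits, and must still compete with the host's germ cells. The more complete the knockout, the fewer useful cells arrive.

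These cells are therefore not good to go: they show that editing works, but should colonise poorly and yield few or no founders transmitting the knockout. If CXCR4 is only a test target, a locus unnecessary for germ cell development should replace it. If CXCR4 mutants are the aim, heterozygous cells or a conditional allele are better routes. Before raising birds, labelled edited, non-targeting and untransduced cells should be compared for gonadal colonisation a few days after injection, which separates the effect of the knockout from that of the virus.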